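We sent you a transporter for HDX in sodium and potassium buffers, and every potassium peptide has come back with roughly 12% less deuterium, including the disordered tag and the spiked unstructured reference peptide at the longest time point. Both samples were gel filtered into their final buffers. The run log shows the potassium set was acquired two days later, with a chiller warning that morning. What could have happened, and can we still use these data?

The potassium set most likely lost extra deuterium through back exchange because the chiller let the quench or LC system run warm. The unstructured reference should be fully labeled at the longest time point in either salt, so its matching 12% loss points to the measurement. A lower D2O fraction in the potassium labeling buffer would look the same, so we should check the buffer records alongside the temperature log.

The data may be usable for a provisional comparison, but the uniform drop shouldn't be read as potassium protection.

- We can rescale the potassium values using the reference, dividing by about 0.88, and check that the tag then agrees between states.
- Large, localized differences that survive across overlapping peptides are worth following up. Small ones remain unreliable because back exchange varies between peptides.
- The sodium data and peptide identifications still stand. Fully deuterated controls would allow correction of each peptide, but only if they were run with each original set.

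For publication, I'd repeat both states interleaved on one day, with the chiller verified and a fully deuterated control included. If protein is limited, two informative time points in triplicate should test the main findings, so please keep any remaining sample.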